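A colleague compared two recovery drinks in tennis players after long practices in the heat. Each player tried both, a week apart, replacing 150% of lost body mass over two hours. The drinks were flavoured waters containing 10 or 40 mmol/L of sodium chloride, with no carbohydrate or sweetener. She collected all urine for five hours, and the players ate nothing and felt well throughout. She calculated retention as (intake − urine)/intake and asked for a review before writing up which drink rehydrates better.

First check whether either drink could send appreciably more water out through the bowel, because the formula counts everything except urine as retained. That problem arises with concentrated drinks, especially milk-based ones, after hard exercise. Carbohydrate that escapes absorption holds water in the gut, even in people without known lactose intolerance, and the extra stool can cancel a saving in urine. Stool then has to be measured for each drink.

Her drinks contain no carbohydrate, and both are dilute salt solutions that the gut absorbs readily. The players ate nothing, and water intake followed the same rule on both days. There is no reason to expect a meaningful difference in stool water, so her calculation is appropriate and needs no stool collection or breath testing.

She should subtract each player's retention on the lower-sodium drink from that on the higher-sodium drink, plot the individual differences, and report their mean with a 95% confidence interval. The write-up can go ahead as she planned.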